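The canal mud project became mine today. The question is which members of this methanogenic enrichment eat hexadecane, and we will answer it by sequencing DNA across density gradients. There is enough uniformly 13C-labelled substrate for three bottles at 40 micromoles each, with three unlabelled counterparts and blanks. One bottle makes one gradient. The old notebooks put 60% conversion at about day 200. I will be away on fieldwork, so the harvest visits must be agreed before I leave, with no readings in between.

What do those notebooks actually tell me? They only describe growth on ordinary hexadecane. The labelled cultures might be a couple of months slower, however modest the textbook isotope effect, and opening them all on day 200 could waste the label on almost no heavy DNA.

Following the gas would be best. Failing that, I need labelled harvests that reach well past the controls. With T at 200, I will put them at 1.05T, 1.4T and 1.7T, meaning days 210, 280 and 340, and keep the incubator until day 400. Controls go on days 180, 200 and 230. That costs me replication, which I accept.

Complete conversion would give 40 × 12.25 = 490 micromoles of methane, so my target is 294 above the blank. I will measure each headspace before extraction and pair the bottles whose totals agree best. A degrader must stand out in heavy fractions against that partner, and exhausted bottles need caution because of cross-feeding.

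The lag is not firmly established for every culture. Day 210 will be my first check.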